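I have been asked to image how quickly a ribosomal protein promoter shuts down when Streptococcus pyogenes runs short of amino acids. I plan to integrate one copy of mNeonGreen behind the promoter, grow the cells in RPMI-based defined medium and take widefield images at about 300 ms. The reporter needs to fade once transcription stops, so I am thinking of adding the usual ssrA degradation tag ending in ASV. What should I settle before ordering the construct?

One copy on a widefield microscope is the catch. In at least one S. pyogenes strain, ASV leaves such cells almost invisible, even with a strong promoter. Ending the species' own tag in LDD keeps them visible, yet cultures lose about half their fluorescence within three hours of blocking translation. My stable control must therefore be untagged. Tracking a real shutdown is untested, so I will first check that spectinomycin-blocked LDD cells roughly halve in three hours and stay above promoterless cells, then confirm with one starvation. I am ordering LDD, untagged and promoterless constructs.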